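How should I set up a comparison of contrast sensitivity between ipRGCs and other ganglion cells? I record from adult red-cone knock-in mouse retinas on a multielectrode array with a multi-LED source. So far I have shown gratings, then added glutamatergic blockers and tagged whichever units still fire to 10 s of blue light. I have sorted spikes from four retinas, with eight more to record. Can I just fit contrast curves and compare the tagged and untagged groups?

Add a drug-free, cone-matched spectral test to your remaining recordings, and tag every unit that passes either it or blockade. Blockade with 10 s steps finds only about a third of putative ipRGCs, probably mostly M1 cells. Weaker melanopsin currents probably alter synaptically driven firing without producing spikes alone, so most of your ipRGCs may be in the comparison group.

1. Make melanopsin-high and melanopsin-low spectra matched for both cone opsins. Even the low one must transiently saturate rods.
2. Dark-adapt for 90 minutes. Before any drugs, interleave ten 10 s steps of each, separated by 80 s of darkness.
3. Pass units that fire more to the high spectrum in the last 5 s or the 10 s after offset (t-test, p < 0.0025), without an equivalent increase in the first 0.5 s. Widespread onset differences suggest poor matching or too little light.
4. Add 80 µM DNQX and 130 µM DL-AP4, and confirm that responses to 500 ms flashes vanish.
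5. Give ten 10 s steps at 460 nm, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Slide a 10 s window from onset until 15 s after offset, and pass units whose peak exceeds the preceding 10 s baseline (p < 0.0025).
6. Pool both sets, then fit your curves.

Never demand that a unit pass both. The sets barely overlap, probably because M1 cells fire persistently or enter depolarization block under the bright spectra. Also plot the sets separately, and treat the tags in your first four retinas as probably M1-enriched.

The spectral test does not prove intrinsic photosensitivity, and M5 cells may escape both tests. Results are mixed between labs, so check the procedure in melanopsin knockouts. Roughly a third of positives could be false, which would blur your comparison, so tighten the thresholds against that control if necessary.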